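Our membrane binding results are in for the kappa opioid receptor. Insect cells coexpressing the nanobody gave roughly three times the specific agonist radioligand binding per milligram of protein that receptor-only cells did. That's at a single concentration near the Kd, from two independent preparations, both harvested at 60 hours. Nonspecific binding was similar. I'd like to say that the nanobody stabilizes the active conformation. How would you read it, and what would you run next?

The result is encouraging, but it doesn't yet show stabilization of the active conformation. Binding at one concentration depends on both affinity and receptor number. If you were near the Kd for receptor-only membranes, about half the sites were already occupied, so higher affinity alone would give only about twofold. Threefold suggests more agonist-binding sites, either because there is more folded receptor or because the nanobody converts low-affinity receptors that your assay previously missed. Only the second supports your claim, but both could be happening, since a coexpressed stabilizing nanobody may also act as a chaperone.

I'd run these next, starting with your existing membranes:

1. Measure total receptor by antagonist saturation, using tritiated diprenorphine at about eight concentrations from 0.02 to 5 nM, with 10 µM naloxone for nonspecific binding. A threefold higher Bmax would mean expression could explain the whole effect. Use a full curve because the nanobody may weaken antagonist binding.
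2. Compete unlabeled agonist against that tracer in both membranes, from about 10 pM to 10 µM. A lower Ki or a larger high-affinity fraction with nanobody is the evidence you want, and it is independent of receptor number. Include 100 µM GTPγS to remove any contribution from insect G proteins.
3. Add purified nanobody to receptor-only membranes, from about 1 nM to 10 µM, alongside an irrelevant nanobody. A saturable increase in agonist binding is the cleanest test, because expression cannot change. It also helps if the coexpressed nanobody was partly lost during membrane washing. If you can't purify it, coexpress the irrelevant nanobody as your control, since coinfection itself can alter expression.

Keep bound radioligand below 10% of the total added, match the buffers because sodium lowers opioid agonist affinity, and add a third independent preparation before doing statistics.

For now, you can say that "nanobody coexpression increased specific agonist binding approximately threefold in two independent preparations." If agonist affinity also rises, particularly with purified nanobody, it is reasonable to say that it stabilizes an active conformation.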